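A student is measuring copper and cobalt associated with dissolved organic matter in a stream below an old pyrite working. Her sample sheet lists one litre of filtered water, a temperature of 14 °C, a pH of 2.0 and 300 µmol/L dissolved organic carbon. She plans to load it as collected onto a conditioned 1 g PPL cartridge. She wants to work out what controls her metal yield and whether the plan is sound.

The metal in an extract equals the carbon retained multiplied by the metal carried per unit of that carbon. Dividing this expression for one loading condition by that for another gives:

Metal yield ratio = carbon yield ratio × fold change in metal/carbon.

Loading water as collected costs yield when it is fresh and near pH 8, because charged ligands pass through PPL. Acidifying such water to pH 2 makes the first factor about four. The second is about one half for copper and one for cobalt, so their yields rise roughly twofold and fourfold.

This stream, however, is already at pH 2.0. Its ligands are as protonated as that treatment would make them. Both factors therefore equal one, and there is no adjustment to make.

She should go ahead as planned. Her litre contains 0.3 mmol of carbon, comfortably within the cartridge's allowance of about 1 mmol. She can load it slowly, rinse with two cartridge volumes of 0.01 M HCl, dry with nitrogen and elute with at least 5 mL of methanol.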